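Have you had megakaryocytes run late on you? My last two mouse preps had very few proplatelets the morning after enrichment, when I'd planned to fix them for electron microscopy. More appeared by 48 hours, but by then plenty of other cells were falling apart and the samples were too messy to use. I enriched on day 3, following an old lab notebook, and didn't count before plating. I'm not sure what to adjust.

My best bet is that day 3 is too early, so the cells are still maturing the next morning. Try enriching on day 4 for fetal liver, or day 4 to 5 for marrow. Crowding is the next suspect, since it can suppress extension and would help explain the deterioration by 48 hours, although some breakup is normal as megakaryocytes finish shedding.

You can test both with one prep. Enrich half on day 3 and half on day 4, then plate each at about 5,000 and 20,000 large cells per cm² in fresh medium. Score at 8, 16, 24 and 32 hours. Earlier extension after day 4 enrichment points to maturity, while better sparse wells point to crowding. If everything lags, try fresh TPO, especially if the cells are small, and then another serum lot.

Also plate a few wells without serum straight after enrichment. This can get more cells extending within 24 hours, apparently by holding them in G1, when proplatelets form. Results vary between labs, so compare extension and viability with your usual medium. It can also give smaller, more numerous tips, so fix serum-containing wells too if you're studying morphology.

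For EM, plate several replicate wells and fix when extensions are plentiful and the cell bodies still look intact. Proplatelets tear easily, so grow the cells on fibrinogen-coated coverslips and fix in place, gently adding an equal volume of warm, double-strength buffered fixative to reach about 2.5% glutaraldehyde.

If the culture stays asynchronous, use gridded dishes, photograph the good cells and ask your facility to flat-embed and target those. That way, even a modest prep can give you usable sections.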